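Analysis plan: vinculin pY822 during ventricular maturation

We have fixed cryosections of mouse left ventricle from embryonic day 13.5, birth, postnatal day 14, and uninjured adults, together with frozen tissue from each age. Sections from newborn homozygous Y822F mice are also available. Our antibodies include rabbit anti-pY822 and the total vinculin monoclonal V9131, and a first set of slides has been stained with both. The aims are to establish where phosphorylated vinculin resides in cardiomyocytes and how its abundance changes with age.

The V9131 channel will not be used to select, accept, or normalize phospho-signal in sections. In fixed developing mouse heart, pY822 occurs mainly in cytoplasmic puncta that this monoclonal does not label, so a vinculin mask would remove most of what we intend to measure. A conformational change may conceal the epitope, although that is unproven. The poor overlap has only been described qualitatively, and we will inspect it in our own separate channels.

1. We will stain further sections for pY822 with alpha-actinin to identify cardiomyocytes and N-cadherin to define junctions. Cytoplasm will be the cardiomyocyte area outside junctions and nuclei.

2. High-magnification confocal fields will include entire cell interiors. We will collect single planes at constant settings and present individual channels, merges, and insets covering both cytoplasm and border.

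3. Specificity will be judged by loss of puncta in Y822F newborns stained alongside wild-type newborns. Should those sections prove unusable, phosphatase treatment and a second phospho-antibody will provide weaker support. Lack of overlap with V9131 will not count as failure.

4. We will set thresholds from negative controls and report background-subtracted mean pY822 intensity over the whole cardiomyocyte area, summarized per animal.

5. Localization will be expressed as mean junctional intensity divided by mean cytoplasmic intensity, both corrected for background. Values above one indicate junctional enrichment. We will not calculate a pixelwise fraction phosphorylated, since the two antibodies see different pools.

6. We expect strong embryonic signal, abundant signal at birth, and little by day 14 or in adults. On denaturing immunoblots, the phospho-band divided by the total band should fall correspondingly. Any disagreement will be investigated before we claim a trend.

Conclusions will be confined to normal development under these staining conditions, because infarction or increased non-muscle myosin contractility can produce junctional pY822.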